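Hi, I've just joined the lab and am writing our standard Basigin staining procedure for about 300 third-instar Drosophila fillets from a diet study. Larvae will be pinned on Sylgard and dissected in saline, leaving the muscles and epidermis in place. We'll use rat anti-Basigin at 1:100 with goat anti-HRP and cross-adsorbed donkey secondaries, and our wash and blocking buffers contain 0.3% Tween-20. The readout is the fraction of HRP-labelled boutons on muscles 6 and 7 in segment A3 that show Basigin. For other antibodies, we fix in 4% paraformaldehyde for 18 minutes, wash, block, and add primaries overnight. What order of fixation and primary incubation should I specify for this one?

Basigin is a transmembrane protein, so the order depends on whether the antibody can reach and recognise it after fixation. Applying primary to living fillets makes sense when an epitope is destroyed by aldehyde or when only the surface pool matters. Nothing you describe points to either. Live incubation also lets antibodies cluster their target and be internalised while the tissue deteriorates, which could change which boutons look positive and would be hard to keep uniform over 300 fillets.

Access deserves a thought because these boutons sit within folds of muscle membrane, and Tween-20 permeabilises more gently than Triton. However, muscles 6 and 7 lie exposed in an open fillet, and an overnight incubation allows plenty of time for penetration. A mild detergent also helps preserve membrane proteins. Eighteen minutes in 4% paraformaldehyde is a modest fixation, so I see no reason to alter either step.

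Could the detection scheme create false positives? Rat and goat primaries are readily distinguished by your cross-adsorbed donkey secondaries. Basigin occurs on both the muscle and neuronal sides of the junction, but your score asks only whether a bouton shows it, so you need not separate them. The blocking agent does matter, because goat serum would bind your anti-goat secondary and compromise the HRP outline that supplies your denominator.

Diet may change larval size and bouton number, but scoring a fraction at one identified junction largely accounts for that, and size should scarcely affect fixation of exposed muscle.

Specify fixation first: 4% paraformaldehyde for 18 minutes, wash, block, then both primaries together overnight at 4°C, followed by washes and secondaries. Name normal donkey serum as the blocking agent. I am fairly confident your usual order will suit this antibody.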